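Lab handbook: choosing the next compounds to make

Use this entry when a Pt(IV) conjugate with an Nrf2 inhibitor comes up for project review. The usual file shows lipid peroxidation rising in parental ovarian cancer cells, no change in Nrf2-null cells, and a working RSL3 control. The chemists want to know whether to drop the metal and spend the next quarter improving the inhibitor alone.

These readings arise after the conjugate enters a cell, is reduced, and sheds its payloads. Deleting Nrf2 can weaken reduction as well as remove the target, so even platinum-driven damage could vanish. Neither a high baseline nor RSL3 excludes this.

1. Run cisplatin, inhibitor, their mixture, conjugate, and vehicle in both lines, matching doses. The free agents show what each payload does without needing reduction.
2. Require a time course of total cellular platinum and LC-MS of intact conjugate and liberated inhibitor in each line. This decides the interpretation, since equal uptake with lower release reveals impaired activation, while matching values support target dependence.
3. Accept no glutathione value as a substitute, because protein cysteines may be the reductant. Reports are inconsistent, so check your conjugate's uptake and release in parental cells given buthionine sulfoximine.
4. Consider dropping platinum only if the inhibitor reproduces the effect alone. One that lowers Nrf2 targets without raising peroxidation may be a sensitizer that still needs the metal.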